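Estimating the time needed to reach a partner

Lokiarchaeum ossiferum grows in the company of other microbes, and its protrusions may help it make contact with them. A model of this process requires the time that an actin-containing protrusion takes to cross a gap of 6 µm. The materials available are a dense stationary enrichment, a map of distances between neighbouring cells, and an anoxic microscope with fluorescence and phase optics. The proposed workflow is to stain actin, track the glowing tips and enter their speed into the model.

Crossing time is t = d/v, where d is the gap and v must be the growth speed of unstained protrusions. The stain that works in this species cuts that speed roughly in half, so tracking fluorescent tips would about double the predicted time.

Obtain v from phase contrast recordings on uncoated glass, near 22 °C and without oxygen. Register each recording on the cell body and read length change per minute from kymographs. At a typical native speed of around 1.5 µm/min, the gap takes about four minutes, assuming steady, straight extension.

Establish that protrusions contain actin in a second sample of the same culture. This requires original FastAct (SPY650-FastAct), diluted 1:1,000, incubated anaerobically for no less than three hours and excited at 640 nm. Selection by eukaryotic performance would favour FastAct_X or SiR-actin, whose feeble signals here could wrongly suggest that protrusions lack actin.

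Do not simply double a stained speed to correct it. The size of the slowing is poorly established, so measure both samples and report their ratio separately.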